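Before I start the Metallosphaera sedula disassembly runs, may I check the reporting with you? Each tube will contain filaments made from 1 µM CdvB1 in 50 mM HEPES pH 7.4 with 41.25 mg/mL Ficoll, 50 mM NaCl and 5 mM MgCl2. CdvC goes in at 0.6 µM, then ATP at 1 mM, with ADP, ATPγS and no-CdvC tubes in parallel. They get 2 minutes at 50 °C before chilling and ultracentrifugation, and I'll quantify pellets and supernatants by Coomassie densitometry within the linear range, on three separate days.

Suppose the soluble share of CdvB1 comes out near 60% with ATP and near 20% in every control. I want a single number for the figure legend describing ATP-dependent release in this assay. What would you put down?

If your number proved misleading despite clean controls, the cause would probably be something that matters only when CdvC is working. Ficoll is one candidate, since any inhibition of the ATPase would leave the inactive controls unchanged. However, about 4% Ficoll is mild crowding by a neutral polymer, and a rise from 20% to 60% soluble in two minutes would show that it hasn't masked disassembly. It could shift the rate somewhat, but you are reporting release under these conditions, which include Ficoll.

The other step your controls can't see is what happens to released protein during chilling and spinning. CdvC could keep working, or CdvB1 could reassemble. A thermophile's ATPase should be very slow on ice, so continued release should be slight. Some reassembly is possible, though only about 0.4 µM extra protein has been freed, and it would make your result conservative. It would matter for a catalytic rate, but it doesn't undermine a net endpoint measured with consistent handling.

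That leaves the arithmetic. Quoting 60% would credit ATP with material that is soluble anyway, while "threefold" depends heavily on a small baseline. Dividing the 40-point increase by the 80% that otherwise pellets gives 50% of sedimentable CdvB1 released, which is valid but needs its denominator explained. The simple difference is easiest to check against your figure.

I would put down 40 percentage points: "In the presence of CdvC, ATP increased soluble CdvB1 by about 40 percentage points (from about 20% in the ADP control to about 60%) after 2 min at 50 °C; ATPγS and no-CdvC controls were also about 20%." Define the soluble share as supernatant divided by supernatant plus pellet, subtract within each day, and give the mean and SD of the three differences.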